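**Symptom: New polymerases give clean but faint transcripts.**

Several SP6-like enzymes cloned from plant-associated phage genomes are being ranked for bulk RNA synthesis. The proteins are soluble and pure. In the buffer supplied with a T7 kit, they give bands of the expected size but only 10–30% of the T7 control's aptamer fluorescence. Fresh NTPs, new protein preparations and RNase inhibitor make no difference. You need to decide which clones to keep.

**Possible cause:** The kit buffer may be too alkaline. An enzyme with a sharp optimum close to pH 6.5 can appear about two to six times less productive at 7.5–8.0. Fresh reagents leave that mismatch in place, and lowering the pH only to neutrality may recover little.

**Remedy:** Keep every active clone until it has been tested at 6.5.

1. Set up reactions from pH 6 to 9 at intervals of 0.5, including T7. Start with 40 mM MES through 6.5 and HEPES from 7.0 to 8.0, with a suitable alkaline buffer above that.
2. Check each pH at 37 °C with magnesium and NTPs included. Extend the series if either end is highest.
3. Dilute into a shared neutral dye buffer, subtract background, and rank each maximum against T7's maximum.
4. Confirm at your target length, multiplying purified RNA mass by the proportion that is intact.

**If output stays low:** Acid preference is known from only a few examples and may not apply. Recheck the promoter consensus, then temperature and magnesium.

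**Prevention:** Put pH 6.5 in every initial screen, unless production dictates the pH.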